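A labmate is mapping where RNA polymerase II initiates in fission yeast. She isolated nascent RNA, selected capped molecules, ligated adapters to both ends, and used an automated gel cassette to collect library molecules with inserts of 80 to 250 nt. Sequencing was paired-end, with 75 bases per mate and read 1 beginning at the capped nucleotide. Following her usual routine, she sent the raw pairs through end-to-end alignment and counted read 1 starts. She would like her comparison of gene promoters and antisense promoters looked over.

These pairs went into the aligner untrimmed, which is safe only if the cassette really excluded short inserts. Electrophoresis cannot promise that. Adapter may appear in something like half the reads despite the size window, and those pairs will mostly fail, penalizing whichever promoters yield shorter RNAs.

She should measure her own fraction by locating the adapter in read 1. Unless it is rare and alignment nearly complete, she should clip 3′ adapter from both mates, retain insert lengths and realign. For remaining failures, she can shorten read 1 from its far end until it matches exactly. Chance hits number about 2G/4^k for k bases and genome size G, or 0.006 at 16 nt in 12.6 Mb. Shuffled reads can confirm that cutoff.

She should then compare the promoter types at each insert length, since their order could change with length. Divide each type's share of mapped reads by its share of the genome, and include non-promoter controls. Any difference should persist among uniquely placed reads, with short inserts accepted only where adapter follows.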